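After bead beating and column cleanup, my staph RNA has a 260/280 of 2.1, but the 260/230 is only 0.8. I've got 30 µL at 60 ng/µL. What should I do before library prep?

I'd clean it once more, since 1.8 µg gives you room for some loss. The likely culprit is guanidine thiocyanate from the lysis buffer. Traces are often harmless, but removing them is cheap insurance before rRNA depletion.

Use an RNA concentrator column that retains small RNAs if you need them, doing any outstanding DNase treatment first. Add an extra ethanol-based wash, spin dry for two minutes in a fresh tube, and elute in 15 to 20 µL. Ethanol precipitation with glycogen and two 75% ethanol washes also works.

Then quantify by Qubit and check integrity, aiming for a RIN above about 7. If both are fine, go ahead even if the ratio stays lowish, as it often does with dilute RNA. Treat all samples in the comparison alike.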